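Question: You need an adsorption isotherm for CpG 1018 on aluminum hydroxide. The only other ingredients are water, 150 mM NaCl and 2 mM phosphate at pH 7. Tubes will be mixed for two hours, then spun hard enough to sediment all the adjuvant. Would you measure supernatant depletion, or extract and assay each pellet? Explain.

Model answer: Scattering by suspended adjuvant is no concern, because the spin removes it all.

Depletion measures binding by difference, and so exaggerates it if the solute has another way out of solution. The detergent LDAO can provide one. At 0.05%, it can invisibly remove CpG at pH 7, apparently by precipitation, imitating binding to negative adjuvants and depleting aluminum-free controls. Evidence across laboratories is mixed, so formulations containing it should be checked.

This mixture, however, contains no detergent, and CpG is freely soluble in buffered saline. Depletion is therefore appropriate, while extraction adds work and risks incomplete recovery. Read A260 against buffer, divide by 25.6 for mg/mL in a 1 cm cell, and calculate the bound fraction as 1 − (supernatant concentration/aluminum-free control concentration).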